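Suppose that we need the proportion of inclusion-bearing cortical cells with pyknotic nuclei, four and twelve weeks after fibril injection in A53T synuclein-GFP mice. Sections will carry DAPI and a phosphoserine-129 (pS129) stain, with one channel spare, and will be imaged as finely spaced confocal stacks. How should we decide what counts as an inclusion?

Overlapping nuclei are the familiar worry, but the stacks let us assign hosts in three dimensions.

The harder matter is choosing a definition that holds in sick cells, since a label that falters in them removes them from the tally. Microglia that develop without the actin regulator Arp2/3 illustrate the danger: some of the most altered lose much of their usual sorting marker, for unknown reasons.

Here, a few inclusions lack pS129, also without explanation, and their host nuclei are often pyknotic. Demanding both GFP and pS129 would understate death.

We therefore define inclusions as intense, compact or flame-shaped GFP, with thresholds that reject the normal signal in unseeded transgenic mice. Only then do we score pS129 and pyknosis. The spare channel takes GFAP or NeuN on alternate sections, so that we can separate short-lived neuronal hosts from the durable astrocytes that can dominate by twelve weeks.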